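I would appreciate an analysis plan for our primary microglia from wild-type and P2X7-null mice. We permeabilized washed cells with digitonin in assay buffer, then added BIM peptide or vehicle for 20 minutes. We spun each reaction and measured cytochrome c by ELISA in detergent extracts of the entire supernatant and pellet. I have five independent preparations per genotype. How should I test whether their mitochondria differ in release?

Your readings arise when BIM triggers pores in the outer mitochondrial membrane and cytochrome c diffuses through the permeabilized plasma membrane into the buffer. Unreleased protein stays in the pellet.

A soluble fraction can understate release when intact microglia are treated for many hours and their medium is discarded. They appear to package cytochrome c into microvesicles in a P2X7-dependent way, although the evidence is limited. Your cells were permeabilized before the stimulus, and you measured both parts of the entire reaction, so released protein had no route into discarded medium. The standard calculation applies.

1. Confirm that the readings lie within the ELISA's standard curve, and convert them to amounts using the dilutions and sample volumes.
2. Calculate percentage release as 100 × S/(S + P), where S is the supernatant amount and P is the pellet amount.
3. Subtract each preparation's vehicle value to remove background release.
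4. Report the genotype difference in percentage points with a confidence interval, treating each independent preparation as one replicate.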